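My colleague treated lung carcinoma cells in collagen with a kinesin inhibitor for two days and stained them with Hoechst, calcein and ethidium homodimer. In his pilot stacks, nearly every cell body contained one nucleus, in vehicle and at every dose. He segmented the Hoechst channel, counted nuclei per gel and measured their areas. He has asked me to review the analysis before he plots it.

Nuclear counts mislead when treatment leaves cells without visible DNA staining or splits nuclei into separately counted pieces, as high-dose FDI-6 can. Cells must then be defined from a whole-cell stain, with missing and fragmented nuclei scored as outcomes. His pilot, however, shows one nucleus per body across all the treatments, so counting nuclei does count cells, and the measured areas represent the population. His analysis is appropriate. He should go ahead and plot counts and nuclear areas against dose, using gels as replicates.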